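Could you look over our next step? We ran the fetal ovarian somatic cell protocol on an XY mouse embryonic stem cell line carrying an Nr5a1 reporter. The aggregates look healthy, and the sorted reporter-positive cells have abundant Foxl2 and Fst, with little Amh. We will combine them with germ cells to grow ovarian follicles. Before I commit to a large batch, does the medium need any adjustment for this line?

Keep your medium as it is. This protocol produces ovarian-type supporting cells even from XY lines, which becomes a problem when someone needs Sertoli cells. They would add the WNT inhibitor IWR1 at 20 μM on day 4, retain BMP4 and FGF9, and harvest around day 8. You are growing follicles, so high Foxl2 is what you want, and IWR1 would push your cells away from it.

Make epiblast-like cells and aggregate them with CHIR99021, BMP4 and EGF as before. Repeat your day 2 change to retinoic acid, Sonic hedgehog, PD0325901, BMP4 and EGF. On day 4, switch to 20 ng/mL BMP4 and 2 ng/mL FGF9. Sort the Nr5a1-positive cells at your established harvest time, and confirm that the larger batch has the same marker profile.

Markers alone cannot show that this line will support oocytes. Assemble a few aggregates with germ cells first, and look for growing oocytes enclosed by FOXL2-positive cells. If those follicles develop normally, go ahead with the full batch.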